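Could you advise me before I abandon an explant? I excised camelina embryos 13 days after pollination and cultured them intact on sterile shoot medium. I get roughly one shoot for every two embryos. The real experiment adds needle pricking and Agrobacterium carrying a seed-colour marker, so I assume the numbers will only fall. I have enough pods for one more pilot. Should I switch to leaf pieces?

Spend those pods on pricking followed immediately by real inoculation, and leave out selection. Your present count is no upper limit. Pricking can about double it, and inoculation can more than double it again, although inoculating intact embryos appears to add nothing.

Give the combination at least three dishes of 20 embryos. Use the remainder for pricked-only, inoculated-only, untreated, and pricked, mock-inoculated controls, since the evidence is limited and handling might contribute. At ten weeks, divide each dish's adventitious shoots by its starting embryos. Decide about leaf pieces from the combined treatment's yield.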